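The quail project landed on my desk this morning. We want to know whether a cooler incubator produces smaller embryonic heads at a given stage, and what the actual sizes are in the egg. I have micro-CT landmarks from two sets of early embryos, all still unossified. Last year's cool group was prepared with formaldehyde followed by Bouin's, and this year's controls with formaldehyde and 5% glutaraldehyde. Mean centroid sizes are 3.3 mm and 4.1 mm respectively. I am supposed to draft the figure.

Before plotting a temperature effect, I have to deal with the fact that the fixative changed too. Embryonic mouse heads can lose 26–27% of their linear size in Bouin's, against about 2–8% in formaldehyde–glutaraldehyde. A blanket 10–20% would undercorrect one of my groups and overcorrect the other.

Each mean needs dividing by its own retained fraction, without a cube root, since these are linear quantities. Borrowing mouse values, I get 3.3 / 0.735 ≈ 4.5 mm and 4.1 / 0.92 ≈ 4.5 mm. Preparation alone could explain the whole gap.

I cannot conclude that temperature does nothing, though. Those fractions are thinly supported even in mice, reports from different labs conflict, and quail may respond differently. I need quail values.

First I will stage a new batch of embryos by somite count and spread them across both recipes. Each gets photographed under liquid while fresh, again when fixed, and again after its scan, always lying the same way. With one landmark set, I will calculate mean centroid size at each step over the fresh mean. Those ratios replace the borrowed ones, although applying them to scans assumes that depth shrinks like the other dimensions.

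Next comes shape. After superimposition and regression on stage, I will take the Procrustes distance between each processed head and its own fresh version. Good size retention will not excuse me from this, because soft heads may deform while being scanned in air, and no multiplier reverses that.

Last, I will reposition about ten embryos and measure them again on other days, to make sure the changes exceed handling error. A fixed embryo that merely settles at another angle could fool me.

The draft will show raw means, divisors and rounded estimates, marked as provisional. For the next incubation, I will ask that both temperatures share one fixative.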